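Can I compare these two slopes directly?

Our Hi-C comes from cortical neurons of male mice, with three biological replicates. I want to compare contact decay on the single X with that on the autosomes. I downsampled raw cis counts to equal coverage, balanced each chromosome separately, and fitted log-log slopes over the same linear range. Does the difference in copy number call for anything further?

Best answer: No, your analysis is suitable. Copy number needs an extra control where homologs pair somatically, as in flies. There, a chromosome without a partner is predicted to refold and decay more slowly even with unchanged chromatin, which matching coverage cannot correct. Your cells are mouse neurons, where homologs normally occupy separate territories. Each autosome already folds as a lone fibre, just as the X does, so there is no pairing to lose. Go ahead and report the slope difference, checking it against the spread among autosomes and across your replicates.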